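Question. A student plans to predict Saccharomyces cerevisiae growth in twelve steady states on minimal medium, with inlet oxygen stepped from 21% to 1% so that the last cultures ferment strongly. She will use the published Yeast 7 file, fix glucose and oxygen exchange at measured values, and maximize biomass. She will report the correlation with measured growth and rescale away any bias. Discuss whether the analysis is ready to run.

Model answer. The series changes which resource limits an optimized system. Each such change rewards different pathways, and a wrongly included reaction that was previously of little use may become valuable. Accurate inputs do not prevent this, since they govern what enters the network and leave its interior to the solver.

As oxygen falls here, Yeast 7 exploits an unrealistic loop and overstates growth in the fermenting cultures. Rescaling would lower the sound predictions along with the faulty ones, and a single correlation would not reveal where the error lay.

The analysis needs a correction specific to this model. The loop passes through r_1117, mitochondrial aspartate transport attributed to Agc1, although that protein's documented roles are glutamate transport and aspartate-glutamate exchange. She should bound r_1117 at (0, 0) in all twelve states and retain the genuine exchanger. She should then examine the slope and plot residuals against the glucose-to-oxygen ratio for both versions. An excess persisting only at high ratios calls for tracing loops by parsimonious FBA, ahead of any rescaling or change to ATP maintenance.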